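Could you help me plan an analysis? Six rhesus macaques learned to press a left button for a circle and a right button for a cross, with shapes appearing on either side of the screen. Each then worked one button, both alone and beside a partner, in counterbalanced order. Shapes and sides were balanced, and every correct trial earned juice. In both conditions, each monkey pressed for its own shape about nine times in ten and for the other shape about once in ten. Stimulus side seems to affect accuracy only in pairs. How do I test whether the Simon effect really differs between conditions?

You can use the standard comparison on the data you have.

The thing that could have stopped you is a monkey that presses on every solo trial, as animals trained only to choose between two responses sometimes do. It would score 50% on compatible and incompatible trials alike, forcing its solo effect to zero and making any joint effect look social. Such an animal needs go/no-go training first. Yours press about 90% of the time for their own shape and 10% for the other, so they already withhold selectively and need no retraining.

1. Report each monkey's accuracy in each condition, together with its response rates to its own shape (H) and the other shape (F). With balanced trials, accuracy is (H + 1 − F)/2, or about 90% here.
2. Score a trial as correct if the monkey pressed for its own shape or withheld for the other. Code it as compatible if the shape appeared on the side of the button assigned to that shape.
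3. Fit a binomial mixed model to trial accuracy, with compatibility, condition and their interaction as fixed effects. Include a random intercept for monkey, and random slopes if the data support them.
4. Report the interaction, which answers your question, and both compatibility effects with confidence intervals. A significant effect in pairs and a nonsignificant one alone would not by themselves establish a difference.
5. Plot the effects for each monkey. Findings on these tasks are mixed across laboratories, so check how consistently the pattern holds in your own colony.

If the interaction holds up, you can conclude that the effect is larger in the joint condition. Before attributing that to representation of the partner's actions, add a matched nonsocial control, such as an automatically operated second button, because a neighbor may simply provide a spatial reference.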